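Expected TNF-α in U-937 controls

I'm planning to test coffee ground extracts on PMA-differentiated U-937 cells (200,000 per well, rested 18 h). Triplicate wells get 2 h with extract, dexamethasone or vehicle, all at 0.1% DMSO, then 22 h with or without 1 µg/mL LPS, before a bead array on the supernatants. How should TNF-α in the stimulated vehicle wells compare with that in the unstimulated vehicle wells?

I start with the cells. PMA makes U-937 macrophage-like and raises CD14, and 1 µg/mL LPS should be near saturating. TNF-α secretion is fastest over roughly the first four to eight hours, so a 22 h harvest may miss the peak, but uptake and degradation are usually too slow to erase what has accumulated. After only 18 h of rest, residual PMA activation could lift the baseline, perhaps to tens or low hundreds of pg/mL. Against that, a rough LPS-induced yield of 2 to 20 fg per cell from 200,000 cells in an assumed 0.5 mL gives about 1 to 8 ng/mL.

Could DMSO kill enough cells to distort this? At 0.1% it is about 14 mM, roughly tenfold below where a day's exposure usually starts to cost viability. It would have to disable most of the cells to hide the response, and every well receives the same amount, so I can dismiss it.

I also wonder about the bead array's ceiling, often around 5 to 10 ng/mL. Stimulated supernatants could reach it, which would understate the rise and any inhibition by the extracts, but would not change the direction.

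I therefore expect TNF-α to be clearly higher in the stimulated vehicle wells, roughly tenfold or more, probably in the ng/mL range against a low but detectable unstimulated baseline. I would read the stimulated samples neat and at 1:10, then use the in-range value as the reference for the extracts and dexamethasone.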